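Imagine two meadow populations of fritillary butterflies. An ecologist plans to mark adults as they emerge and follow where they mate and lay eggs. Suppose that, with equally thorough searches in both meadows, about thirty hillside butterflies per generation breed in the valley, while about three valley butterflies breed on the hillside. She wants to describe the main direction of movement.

Question 1: When does heavy migration make an inferred direction unreliable?

Answer: In two-way G-PhoCS analyses of Heliconius and simulated pairs, repeat runs contradict each other on amount and direction above roughly one effective migrant per generation.

Question 2: Does that concern apply to these meadows?

Answer: It does not. Each butterfly's origin and breeding site are observed directly, so no coalescent model is being asked to infer direction.

Question 3: What should the ecologist report?

Answer: She should report that breeding migrants move mainly from hillside to valley, giving the counts and their usual sampling uncertainty.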